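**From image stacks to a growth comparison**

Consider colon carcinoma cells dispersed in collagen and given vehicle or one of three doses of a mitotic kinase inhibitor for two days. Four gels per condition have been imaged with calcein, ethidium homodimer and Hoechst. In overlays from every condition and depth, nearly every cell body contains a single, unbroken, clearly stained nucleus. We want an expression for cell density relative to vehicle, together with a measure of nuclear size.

Segment the Hoechst channel in the ordinary way and count each nucleus as one cell. The justification follows from how cells give rise to stained objects.

Suppose a stack contains N cells. A fraction f show no nucleus and contribute no objects. A fraction g have fragmented nuclei and contribute an average of k objects each. All the others contribute one. The number of Hoechst objects is therefore

H = N(1 − f − g) + Ngk = N[1 − f + g(k − 1)].

Treatments that disturb mitosis or nuclear integrity can make either term large. If f approached one half, nuclear segmentation would miss about half the cells, possibly with no warning from a dead-cell dye. We would then need to define cells from a whole-cell stain and report f and g as outcomes.

Here, however, the overlays show one unbroken nucleus in nearly every body, across all conditions and depths. Both f and g are close to zero, so H ≈ N, and the visible nuclei represent the whole population. The calculation proceeds as usual.

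1. Set the Hoechst threshold from background and vehicle cells at matching depths.
2. Segment nuclei in three dimensions, so that one spanning several slices is counted once, and separate touching neighbors.
3. Choose a debris cutoff that retains the smallest treated nuclei, and apply the same border rule to every stack.
4. For each gel, calculate density as D = H/V, where V is the imaged volume. For live-cell density, first subtract the ethidium-positive nuclei.
5. Calculate relative density as R = D / mean vehicle D, and record the gel's median nuclear volume.
6. Summarize each condition with gels as the replicates, and check a few stacks per condition against blinded manual counts.

R then estimates relative cell density without further correction.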